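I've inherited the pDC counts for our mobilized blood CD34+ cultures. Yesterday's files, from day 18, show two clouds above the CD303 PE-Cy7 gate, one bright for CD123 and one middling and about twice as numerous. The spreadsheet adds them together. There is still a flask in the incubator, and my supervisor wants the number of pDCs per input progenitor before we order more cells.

First I need to restain cells from that flask with human IgG and TruStain FcX together. The middling cloud could just be catching antibody, probably on CD64. If so, (high + intermediate)/high puts our spreadsheet about threefold too high. Our routine block could miss this, and a fluorescence-minus-one tube has no CD303 antibody to catch.

Alongside the combination I'll run no block, our routine block, and each reagent alone. PE-Cy7 can itself stick, so I'll include IgG plus monocyte blocker. I'll start at 2.5 µL per blocker in 50 µL, titrate the IgG, allow 15 minutes at room temperature, and add the panel without washing.

Among live, lineage-negative, CD11c-negative cells, I want the condition that dims CD303 most on the middling cloud while leaving the bright one intact. If the signal won't budge, I'll sort and measure CLEC4C mRNA. The evidence is slim and from cord blood, so I can't presume the outcome.

My yield will be the number of CD123-high cells still positive for CD303, divided by progenitors seeded.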